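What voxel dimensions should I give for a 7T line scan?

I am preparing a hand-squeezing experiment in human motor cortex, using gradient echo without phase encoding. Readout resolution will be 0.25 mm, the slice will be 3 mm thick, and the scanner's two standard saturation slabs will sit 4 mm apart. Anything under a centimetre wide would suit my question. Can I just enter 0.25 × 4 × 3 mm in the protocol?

That entry would understate your line width, by about half or more. In human scans at 7T, standard slabs leave a line broader than the space drawn between them. Some set-ups produce roughly 7–9 mm at your setting, while others only get there with overlapping slabs. Broad slab edges are a likely reason. With phase encoding off, everything they leave behind is added into your voxel.

To get the real figure, shim and adjust transmit voltage over motor cortex. Run phase-encoded FLASH twice, once with saturation and once without, at 0.39 × 0.39 × 3 mm, TE/TR 25/250 ms and 15°. Average ten central profiles, then read off the full width at half maximum, the leakage outside it and the centre signal retained.

A true 4 mm line calls for four custom bands, but your tolerance lets you keep the standard pair. Measure at +4 mm first. If the result exceeds a centimetre, close the gap gradually. Each step costs signal in the line, so overlap only while enough remains. Stop once you are under 10 mm and enter that measured width.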